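A microscopist naturally assumes that higher correlation between two labels means closer association. But in super-resolution images a scarce protein breaks into noisy specks, probably weakening the correlation, so cells making more of it can seem to show better colocalisation.

A memory researcher similarly credits "new" responses to lookalike pictures as detected changes. Failing to recall the original produces the same answer, so forgettable pictures can seem well discriminated. Both scores are raised by something besides their target.

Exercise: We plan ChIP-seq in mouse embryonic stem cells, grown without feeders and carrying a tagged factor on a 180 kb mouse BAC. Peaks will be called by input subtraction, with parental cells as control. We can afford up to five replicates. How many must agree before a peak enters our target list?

Solution: Every replicate shares the same excess of one region, and repetition preserves any bias built into a score. Like protein abundance or forgettability, the BAC's extra copies may lift the result, making the factor's neighbours consistent but false targets.

No number of replicates is enough within that region. In flies, suspect peaks can throng a BAC's source interval despite both controls, probably through copy number. Test that suspicion in mouse cells by comparing peak counts there with 180 kb flanking windows. Use the customary two or three replicates elsewhere, but exclude the interval by default. Obtain the motif from outside it, and reinstate single peaks only on independent grounds, such as a strong match near a clear summit.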